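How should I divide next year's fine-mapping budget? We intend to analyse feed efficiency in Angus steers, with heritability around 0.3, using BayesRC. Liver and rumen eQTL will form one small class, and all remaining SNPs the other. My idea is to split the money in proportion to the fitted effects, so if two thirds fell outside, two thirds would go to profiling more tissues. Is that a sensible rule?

That rule could send most of your money after variants that don't exist. In cattle simulations at heritabilities like yours, a small class containing every causal variant can be credited with a third or fewer of the fitted effects. The others leak into the remainder, nearly all in the smallest non-zero component. The total can still look right, so it gives you no warning.

Before allocating anything, tabulate your mean counts by class and component. Then use the steers' genotypes to generate several artificial traits controlled entirely by SNPs in the eQTL class. Keep your sample size and heritability, vary the number and size of effects over a plausible range, and analyse each exactly as you did feed efficiency. Repeat with growing shares of causal variants outside the class, noting every share that reproduces your table.

If your real outside count is far above the eQTL-only runs, the excess is possible real signal and supports trying more tissues. If those runs already reproduce it, the counts favour neither choice, so drop them from the budget rule and choose tissues on biological evidence.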